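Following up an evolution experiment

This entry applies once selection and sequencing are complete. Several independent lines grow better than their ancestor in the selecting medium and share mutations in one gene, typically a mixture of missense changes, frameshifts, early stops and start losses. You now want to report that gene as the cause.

Rebuild the exact evolved alleles in the ancestor, using a deletion only for comparison.

1. Edit a missense change and an apparent null separately into the native locus, because apparent nulls may retain function.
2. Spot tenfold dilutions of all strains, including ancestor and evolved clones, on selecting and unstressed media. Related stresses and reporters can hide opposite phenotypes.
3. Accept an allele as sufficient when its reconstruction matches the evolved clone. A sensitive deletion does not overrule this, because deletions, though often faithful mimics, can reverse the phenotype. How often is unknown.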